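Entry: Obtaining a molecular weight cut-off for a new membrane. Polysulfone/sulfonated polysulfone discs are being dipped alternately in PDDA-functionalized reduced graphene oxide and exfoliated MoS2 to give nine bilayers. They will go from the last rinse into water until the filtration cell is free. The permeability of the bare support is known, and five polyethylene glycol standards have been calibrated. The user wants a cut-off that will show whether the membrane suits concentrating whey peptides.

Dry the rinsed discs at 60 °C for 10 minutes before they enter storage water. A coating that has never dried can peel from this support, so your cut-off would partly describe exposed support. Stop short of complete drying, which ruins the support's permeability. With your nanosheet polycation, brief heating should cost only about a fifth of the flow. The evidence for better adhesion is visual, so inspect soaked discs for bare patches or floating brown film. Then run the standards and find the molecular weight at which steady-state rejection reaches 90%.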